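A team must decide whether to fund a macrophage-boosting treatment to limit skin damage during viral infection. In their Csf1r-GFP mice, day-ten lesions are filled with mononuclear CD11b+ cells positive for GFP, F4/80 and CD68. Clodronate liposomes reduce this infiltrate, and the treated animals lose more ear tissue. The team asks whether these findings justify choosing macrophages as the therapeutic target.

**1. Ly6G was never stained in these late lesions. Why does that affect the decision?**

Ly6G+ cells can overtake monocytes after the first week while displaying every feature listed, despite probably having a different origin. Neither the matching markers nor the date establishes that the proposed target dominates the lesion.

**2. Doesn't the clodronate result show that macrophages protect the ear?**

It does not, because clodronate can remove roughly three quarters or more of local CD11b+ cells, and the loss need not be confined to macrophages. The Ly6G+ population can itself limit tissue damage, so the team might boost the wrong cells.

**3. What should precede funding?**

Stain Ly6C and Ly6G (clone 1A8) on CD11b+ singlets, excluding CD19+, CD90+ and NK1.1+ cells. Count Ly6C+Ly6G− and Ly6C+Ly6G+ subsets with and without clodronate into week two, ideally checking origin in separate CX3CR1 reporter mice. Compare tissue loss under anti-Ly6G and isotype treatment. Greater damage with anti-Ly6G would implicate Ly6G+ cells in protection. Evidence for that role is narrow, and finding few such cells in untreated lesions would remove this objection.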